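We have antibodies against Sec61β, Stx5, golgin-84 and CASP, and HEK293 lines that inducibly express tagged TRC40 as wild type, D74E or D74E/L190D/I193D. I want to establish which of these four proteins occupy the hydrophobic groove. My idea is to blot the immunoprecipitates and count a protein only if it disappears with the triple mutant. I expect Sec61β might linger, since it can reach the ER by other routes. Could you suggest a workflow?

Add D74E/L190K/I193K before you start, because your rule could reject real groove binders. The aspartate mutant has altered selectivity, and the transmembrane residues predict what it keeps. Golgin-84 and CASP have a central histidine, so expect them to stay. Expect Stx5 and Sec61β to drop, since having other routes says little about how a protein binds TRC40.

1. Immunoprecipitate all four baits and an empty-vector control from ultracentrifuged cytosol, without detergent or crosslinker.
2. Calculate client signal divided by bait signal, and express it relative to D74E. Record gains as well as losses.
3. Read loss with aspartates as support for ordinary groove binding.
4. Read retention with aspartates but loss with lysines, expected for golgin-84, as suggesting charge-sensitive groove binding.
5. Read retention with both, expected for CASP, as suggesting another mode, possibly chaperoning.

Attraction between the histidine and the negative patch remains a hypothesis based on a few related golgins, so mutate that residue before claiming a mechanism. To learn whether these proteins need the pathway, separately deplete TRC40 and WRB together and measure their levels.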